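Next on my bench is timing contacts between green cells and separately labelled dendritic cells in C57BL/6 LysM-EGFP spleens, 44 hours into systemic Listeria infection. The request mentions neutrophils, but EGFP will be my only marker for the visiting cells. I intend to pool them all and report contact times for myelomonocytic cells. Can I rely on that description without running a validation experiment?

Yes, I can. The term includes neutrophils and monocytes, so it doesn't depend on telling them apart. Their EGFP levels differ in a healthy spleen and are too similar to separate in this established infection. Pooling is the sound default for exactly my tissue, strain and timing. Nobody needs to settle why the levels converge for that to hold.

I'll apply one contact definition to every green cell, time each encounter from first touch to separation, and summarise by mouse. I won't split the results into bright and dim classes, which readers would take for cell types.

What I give up is knowing who makes the contacts. Long encounters could belong mostly to either subset, so neutrophils mustn't creep back into the title or discussion. A claim about them would take a separate label, or independent markers showing that intensity distinguishes them under these conditions.

For this analysis, I'll skip the extra mice and report myelomonocytic cell contacts with dendritic cells.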